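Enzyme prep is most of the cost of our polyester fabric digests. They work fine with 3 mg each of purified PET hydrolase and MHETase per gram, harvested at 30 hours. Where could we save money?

I'd cut the MHETase first. It is half your protein, but attack on the solid fibre usually limits the rate, so you probably need much less. Cutting it may even raise conversion, since free MHETase can hinder the hydrolase from the start, while its relief of MHET inhibition may not pay off by 30 hours. That doesn't hold everywhere and may differ on fabric or at high solids, so check it. Hold the hydrolase at 3 mg/g and try MHETase at 0, 0.1, 0.3 and 1 mg/g beside your current recipe, in duplicate at your usual solids loading. Compare both TPA and the molar sum of TPA, MHET and BHET at your harvest time, because purer product can hide slower breakdown. If 0.3 is enough, you save 45% of your enzyme. If you digest hot, also try adding it for the last few hours after cooling, since many MHETases die quickly above about 45 °C. You may not need it at all if your workup includes a warm alkaline step, which hydrolyses MHET anyway.

The next saving, and possibly the larger one, is purification. Clarified lysate or culture supernatant often works well. For a thermostable hydrolase made in E. coli, heat the lysate at 60 °C for 20 minutes, provided that is comfortably below its melting temperature, and spin out the precipitated host protein. Leave the MHETase unheated. Compare crude and pure preparations on fabric, because soluble ester assays predict PET activity poorly. If the crude material spoils your product, an ammonium sulfate cut is a cheap compromise.

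Then trade time for hydrolase by trying 1, 1.5 and 2 mg/g, sampled at 24, 30, 48 and 72 hours. This pays if the enzyme stays active and vessels are free. Recheck the MHETase dose if you harvest later. Washing off fabric finishes can also lower the hydrolase dose. So can melting, quenching and grinding, if you don't already do it, though that needs equipment and suits blends poorly.

I'd leave recycling until last, since much of the hydrolase stays on the residue, and immobilizing it hinders access to the fibre. Immobilized MHETase is more reasonable because its substrate is soluble.

Judge each change by prep cost per gram of TPA recovered, including labour, and confirm the combined recipe in one full-size batch. If labour dominates, simply making fewer, larger preps and freezing single-use aliquots will help too.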